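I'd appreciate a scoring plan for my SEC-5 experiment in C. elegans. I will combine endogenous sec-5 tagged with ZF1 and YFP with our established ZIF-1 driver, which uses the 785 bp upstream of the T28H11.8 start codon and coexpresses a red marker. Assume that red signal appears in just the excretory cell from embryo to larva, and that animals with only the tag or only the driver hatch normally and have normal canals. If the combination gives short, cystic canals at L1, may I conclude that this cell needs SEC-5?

Yes, that conclusion would be sound. Locating a requirement this way goes wrong when the driver is also active in other cells while the phenotype develops. That is a concern with pgp-12 and glt-3, whose existing reporters label additional tissues in embryos. Your T28H11.8 fragment gives detectable activity only in the excretory cell in both embryos and larvae, and your red marker covers your own construct. You can proceed with the ordinary comparison.

1. Grow untagged, tag-only, driver-only and combined strains together at one temperature. Give them the same canal marker, in a color distinct from YFP, so that every group is scored alike.

2. Record hatching and collect L1 larvae of matched age. Endogenous ZIF-1 removes ZF1-tagged proteins from early somatic cells, but normal tag-only animals show that this loss alone does not produce your defect. You have no need to cross into zif-1(gk117).

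3. Image YFP at identical settings with and without the driver. Look for loss of signal from the excretory cell and retention in the adjacent tissues.

4. With genotypes hidden, measure canal length relative to body length and count cysts. Treat each animal as one observation, and compare the combined strain with both single-component controls on several independent days.

5. Place the tagged allele over a sec-5 null, with and without the driver. A stronger defect specifically with the driver would suggest that some functional protein survives depletion in tagged homozygotes.

6. Describe the defects you see in lumen growth and shape. Expect lumens to begin forming, which could reflect protein that is cleared late or only partly, and so does not show that initiation can do without SEC-5.

If the defects appear only when tag and driver are together, keep your present strains and write that SEC-5 is required in the excretory cell for normal canal development.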